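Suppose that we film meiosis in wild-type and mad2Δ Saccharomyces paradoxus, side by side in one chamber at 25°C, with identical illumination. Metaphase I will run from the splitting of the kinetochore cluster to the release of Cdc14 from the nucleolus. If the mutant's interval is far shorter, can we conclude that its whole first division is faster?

Uneven light damage is the usual worry, but both strains receive the same exposure. More important is that one signal defines a stage in cells where its meaning is untested. Such signals can pick up states that nobody originally examined, inflating the intended category. Bacterial sugar probes, for example, stain extra B cells besides those that recognise the sugar, probably through another receptor.

Here the extras would be cells counted as anaphase too soon, exaggerating the acceleration. In S. cerevisiae, mad2Δ and mad1Δ cells, unlike mad3Δ, often release Cdc14 before their kinetochores split, for unknown reasons. They also reach metaphase more slowly, so a short metaphase says little about the total. Both effects should be suspected in S. paradoxus.

Withhold the conclusion, and check for negative values of release time minus splitting time in individual cells. Then image Rec8-GFP with Mtw1-tdTomato, scoring anaphase at the first abrupt, sustained loss of bulk Rec8, which should accompany poleward separation. Report prophase exit (kinetochore reclustering) to splitting separately from splitting to Rec8 loss.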